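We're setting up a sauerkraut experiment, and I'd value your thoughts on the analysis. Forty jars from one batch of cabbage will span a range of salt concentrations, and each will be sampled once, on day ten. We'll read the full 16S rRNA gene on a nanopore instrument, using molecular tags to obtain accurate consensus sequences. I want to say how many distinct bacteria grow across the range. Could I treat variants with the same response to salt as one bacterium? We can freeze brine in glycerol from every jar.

Use a shared response to choose which pairs to investigate, and base the merging on genomes. Differing 16S copies from one bacterium should indeed move together. But on the human tongue, so do some variants belonging to different families, almost exactly. I can't assume that carries over to a salt series in cabbage. If it does, your rule would fold separate bacteria together however accurate the reads are.

First, find pairs that correlate across your jars in both counts and proportions.

Second, classify them against a curated 16S reference and run BLAST against whole genomes of the assigned taxa and their close relatives. Write down each variant's best full-length match in each genome. Spend your effort here, and include complete assemblies where you can. Drafts often collapse repeated genes, and a one-sequence-per-species database won't show alternative copies at all.

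Third, sort the pairs by what you find.

If the two closely match different taxa and each is a poor fit to the other's genomes, count two. Judge the fit against how well copies within those genomes agree, typically about 99%. Less than about 90% is clearly poor. You can describe their parallel responses, but don't infer that one supports the other.

If a genome carries both, plot their read ratio across the salt range. Count them as one for now if it stays close to that genome's copy ratio. Should it move more than counting and technical noise allow, or should any jar have plenty of one without the other, follow them separately despite the match.

If they are similar and no genome carries both, leave the question open, since your cabbage may harbor an unsequenced strain. Do the same for close pairs without sequenced relatives.

Report the total with the open pairs merged and unmerged. Freeze the brine, and sequence isolates from it for any pair that would change your main conclusion.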